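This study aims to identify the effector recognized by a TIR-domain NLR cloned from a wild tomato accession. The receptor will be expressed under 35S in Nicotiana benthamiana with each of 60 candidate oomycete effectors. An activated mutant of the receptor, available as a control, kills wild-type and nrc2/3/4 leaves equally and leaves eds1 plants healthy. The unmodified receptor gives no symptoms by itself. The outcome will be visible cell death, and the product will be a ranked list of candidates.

The screen will use wild-type plants. A different host is needed when a transferred NRC-dependent sensor activates N. benthamiana's NRC helpers without an effector. In that case, reduced expression may fail, and the remedy is to use nrc2/3/4 plants supplied with a donor NRC verified to be quiet with the sensor. This receptor signals through EDS1, works without those NRCs and produces no background death. There is therefore no reason to replace helpers.

1. Each test spot will receive the receptor and one effector, at a starting OD600 of 0.2. Combinations will be replicated across plants and independent infiltration days, with leaf positions randomized.
2. Every leaf will carry the receptor with empty vector as its negative control and the activated mutant as its positive control. Leaves on which either control fails will be excluded, and exclusions will be reported.
3. Every effector will also be delivered with empty vector on the same leaf, to identify those that cause death without the receptor.
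4. A scorer unaware of the treatments will record each spot as dead or alive at three days.
5. For each effector, we will subtract the fraction of dead spots without the receptor from the fraction with it. Candidates will be ranked by this difference and advanced only if it is positive on every infiltration day.
6. Advanced candidates will be retested alongside an unrelated receptor, which should give no death. Negative effectors will be described as unrecognized only where their protein is detected.

The ranking will be interpreted as evidence of recognition under overexpression. A receptor can respond to several effectors in this assay and still fail to stop the pathogen, so any conclusion about resistance will require infection of stable transformants alongside untransformed controls.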